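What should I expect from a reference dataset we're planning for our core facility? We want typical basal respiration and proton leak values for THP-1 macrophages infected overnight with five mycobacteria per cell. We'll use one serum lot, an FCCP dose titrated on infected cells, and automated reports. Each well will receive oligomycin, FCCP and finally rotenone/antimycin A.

The usual worry is an unsuitable FCCP dose, but titrating on infected cells deals with that. Look instead at the order of measurement: the amount you subtract is recorded downstream of a harsh treatment, and the signal upstream. Anything that the treatment adds to the background gets deducted from readings that never contained it.

Your heavily infected cells can consume extra oxygen after FCCP and rotenone/antimycin A, probably in an oxidative burst. Expect the reports to risk understating both parameters, with negative values wherever the trace finishes above baseline. Everyone using your reference would inherit that bias, and zeroing or dropping the negatives wouldn't remove it.

Build those reference values on a non-mitochondrial rate from parallel wells that get no FCCP. On each plate, reserve six or more per condition for oligomycin, vehicle and rotenone/antimycin A, timed like the rest. Take the mean of their normalized minima after the last injection. Subtract it from the last baseline measurement to get basal respiration, and from the post-oligomycin minimum to get leak.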